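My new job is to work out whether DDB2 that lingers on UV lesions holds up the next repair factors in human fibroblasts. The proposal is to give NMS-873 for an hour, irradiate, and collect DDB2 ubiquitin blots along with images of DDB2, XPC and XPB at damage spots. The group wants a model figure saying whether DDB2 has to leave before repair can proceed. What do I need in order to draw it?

The tempting argument is that more DDB2 and less XPB at the spots means DDB2 is in the way. But that assumes the drug only traps things. Pretreatment with NMS-873 suppresses UV-induced ubiquitylation of DDB2 and impairs that of XPC, so I could blame retention for a defect caused by missing ubiquitin. Bright DDB2 spots won't resolve this, because accumulation rises even as overall modification falls.

The blots therefore come first. Results with this drug vary from lab to lab, and I need to know what it does in our fibroblasts.

1. I'll treat with vehicle or 10 µM NMS-873 for an hour, then give each group either 30 J/m² UV-C or a mock exposure.
2. After 15 minutes I'll make denaturing lysates in 1% SDS, dilute them, digest with 0.25 U/µL Benzonase and pull down DDB2.
3. I'll take ubiquitin over recovered DDB2 and set mock-exposed vehicle to 1.
4. I'll compare the UV-driven increases. If the drug leaves the increase intact or enlarges it, it can stay in these blots. If it cuts the increase, I'll measure ubiquitylation without it and won't put its recruitment defects down to retention alone.

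I also want a way to prolong residence without a drug. DDB2 lacking its first 40 residues stays at damage roughly a third longer, yet still assembles into the ligase and supports XPC ubiquitylation. I can express it in DDB2 knockout cells, with wild-type rescue alongside.

There is another reason to make those lines. When DDB2 carries that deletion plus five lysine-to-arginine changes, NMS-873 causes no further DDB2 buildup but still lowers XPC and XPB recruitment. Extra trapped DDB2 can't be the drug's whole effect.

I'll base the figure on the untreated rescue lines. If the longer-staying mutant recruits XPC and XPB less well than wild type, I'll draw lingering DDB2 as a brake on repair. If recruitment matches, I'll leave that arrow out.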